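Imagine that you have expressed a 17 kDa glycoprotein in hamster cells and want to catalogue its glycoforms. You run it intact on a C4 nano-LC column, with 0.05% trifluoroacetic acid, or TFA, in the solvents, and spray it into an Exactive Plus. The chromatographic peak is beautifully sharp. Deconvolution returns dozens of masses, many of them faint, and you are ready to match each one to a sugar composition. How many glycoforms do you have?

You cannot tell yet, because TFA sticks to proteins, creating false glycoforms 113.993 Da apart. You might reach for in-source collision-induced dissociation, but on this instrument even 100 V can leave those adducts untouched. Instead, enable All Ion Fragmentation at its minimum, 10 eV. That uses the collision cell and can cut adducts roughly tenfold. Halving TFA or blending it with difluoroacetic acid leaves adducts behind. If separation allows, switch entirely to 0.05% difluoroacetic acid as well, and they should nearly vanish. The evidence is narrow, so compare activation on and off, watching for sialic acid loss.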